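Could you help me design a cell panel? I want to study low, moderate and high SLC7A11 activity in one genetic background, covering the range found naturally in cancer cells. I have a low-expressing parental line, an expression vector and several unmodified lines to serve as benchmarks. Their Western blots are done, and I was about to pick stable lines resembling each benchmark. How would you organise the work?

Define each level by measured cystine uptake. Bands broadly track transport among unmodified lines, but an engineered line tends to import less than a natural line with the same band, even at moderate expression. The likely explanation is that added SLC7A11 competes with other transporters for SLC3A2, without which it cannot reach the plasma membrane. A lysate includes the protein that never arrives.

1. Establish the assay in parental and benchmark cells together. In 12-well plates, use medium containing 5 µM cystine and 0.04 µCi of [14C]cystine per well. Pick a time within the linear range, and confirm specificity with erastin or a knockout. Keep cells unstressed, since peroxide increases uptake and intracellular glutamate depletion reduces it.

2. Set targets. Fold uptake equals background-corrected counts per cell divided by the parental equivalent. Moderate is roughly two- to fivefold and high about tenfold, but your benchmarks decide.

3. Build a wide expression series, deliberately including lines with bands well above each benchmark.

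4. Assay the series beside the benchmarks, then select and name lines by uptake. Do not discard a functional match for having too much protein. Merely exceeding parental uptake does not show that all the added transporter works.

5. Estimate the shortfall by dividing uptake per unit of total protein by normalised band intensity and comparing engineered with natural lines. If you need the cause, measure surface SLC7A11 and see whether extra SLC3A2 closes the gap.

6. Confirm that each line behaves like its benchmark. With 1 mM hydrogen peroxide, around fivefold uptake can protect while around ninefold can increase death, so a mislabelled line could reverse your conclusion. Glucose starvation discriminates less well because both become sensitive.

The mismatch is known from only a few lines with C-terminal tags, and the tag or background could contribute. Its size is unsettled, so avoid any fixed correction.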